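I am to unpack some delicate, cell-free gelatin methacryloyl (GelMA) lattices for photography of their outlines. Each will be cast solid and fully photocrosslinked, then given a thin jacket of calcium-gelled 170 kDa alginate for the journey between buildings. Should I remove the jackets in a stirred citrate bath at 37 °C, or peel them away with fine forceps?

The obvious fear is that citrate will take the lattices apart too, but their crosslinks are covalent and need no calcium.

What makes me pause is having to remove a long polymer from a sample containing a tight network. Treatments can stall when molecules must cross a barrier, as antibiotics probably do at the tissue plugs in implanted catheter tubes. Alginate of this size, when embedded in GelMA, can remain after two days of citrate, probably because the freed chains can't get through. Reports are mixed, and anyone embedding it should check clearance and consider shortening the chains.

That trouble requires GelMA between the alginate and the bath. My jackets go on after curing, so they lie outside it, and freed chains can drift straight away. I'll use the alginate as supplied, give it about 20 minutes in stirred 55 mM citrate, rinse and take the photographs.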